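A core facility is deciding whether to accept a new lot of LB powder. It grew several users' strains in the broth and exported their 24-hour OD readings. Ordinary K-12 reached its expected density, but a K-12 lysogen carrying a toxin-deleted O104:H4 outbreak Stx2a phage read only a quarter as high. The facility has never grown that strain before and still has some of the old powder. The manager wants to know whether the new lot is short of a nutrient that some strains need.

An endpoint reflects the biomass made minus the biomass lost, so it measures nutritional quality only when losses are small.

K-12 carrying the outbreak phage or a close relative can match its parent's exponential growth in plain LB, then crash shortly after entering stationary phase to about 10-30% of the parent's final OD. Induction without an added inducer is the likely cause. Good broth could therefore give this reading. The evidence is limited, and the crash is unconfirmed for toxin-deleted derivatives or other aeration conditions. It is also no rule for Stx2a phages generally, as uninduced 933W lysogens can release no detectable phage.

Induction should leave two traces, lost turbidity and excess phage DNA. The checks follow from these.

1. Record complete 24-hour curves for both strains in both lots. Report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. Nutrient shortage usually lowers the plateau, whereas lysis produces a decline.

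2. For every medium, run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. Whole culture retains released phage DNA.

3. Each cycle roughly doubles the product, so the copy ratio scales as 2^(−ΔCt), with ΔCt = Ct(phage) − Ct(reference). Its fold increase is therefore 2^(−ΔΔCt), with ΔΔCt = ΔCt(final) − ΔCt(starter).

4. Read both traces together. Falling OD with a large increase, potentially thousands-fold, supports induction. Measure uninduced phage release too, although titers alone cannot show a crash.

5. Examine any remaining nutritional question in minimal media. Defects that do not track copy increases suggest a separate metabolic cost. If LB carryover creates two growth phases, fit the second.

6. Confirm by colony PCR that survivors retain the prophage, and check cell death with viable counts across the decline.

If the lysogen crashes similarly in both lots while the parent grows equally well, its low endpoint gives no reason to reject the powder.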